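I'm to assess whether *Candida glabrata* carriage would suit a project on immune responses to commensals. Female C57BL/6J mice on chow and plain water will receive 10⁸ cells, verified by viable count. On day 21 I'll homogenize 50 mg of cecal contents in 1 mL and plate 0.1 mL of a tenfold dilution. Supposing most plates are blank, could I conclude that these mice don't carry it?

A dead inoculum is the obvious fear, but the viable count covers that. What bothers me is reading absence from a diluted sample of something living among competitors. An established community can hold a newcomer at numbers that an assay suited to abundant organisms misses.

One colony on my plate would mean 2,000 CFU/g. With gut bacteria undisturbed, this yeast can persist at roughly 10³ CFU/g of cecum, which averages half a colony per plate. Mostly blank plates would therefore fit a working model. I might abandon it, or add antibiotics and disturb the commensals we care about.

Nor could I assume carriage. The three-week figure comes from a single facility, and mice in other labs can clear similar doses within a week. Nobody knows why.

I'll check with a plain-water pilot across several cages, plus separately housed saline controls. Plating undiluted homogenate on chromogenic agar lowers my limit to 200 CFU/g, and more plates lower it further. I'll follow stool throughout, and accept the model if most mice plateau and are still positive on day 21, with controls negative.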